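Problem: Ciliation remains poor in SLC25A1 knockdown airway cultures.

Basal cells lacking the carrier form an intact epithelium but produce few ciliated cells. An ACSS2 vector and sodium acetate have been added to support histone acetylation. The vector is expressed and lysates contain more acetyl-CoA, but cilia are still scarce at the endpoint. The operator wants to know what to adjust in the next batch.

Likely cause: The supplement strategy can itself reduce ciliation further. Acetyl-CoA from acetate does not necessarily do the job of that from citrate, however much the lysate contains.

Remedy: Replace the bypass with citrate plus SLC13A5, the uptake transporter these cells largely lack. Include transporter-only wells, verify increased intracellular citrate, and measure ciliated area at three weeks. Anticipate incomplete recovery.

Check: Separate acetyl-CoA pools are a plausible but unconfirmed explanation. To look for direct harm, give control and knockdown cells ACSS2, acetate, both or neither. Retest substitution in any other cell type.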